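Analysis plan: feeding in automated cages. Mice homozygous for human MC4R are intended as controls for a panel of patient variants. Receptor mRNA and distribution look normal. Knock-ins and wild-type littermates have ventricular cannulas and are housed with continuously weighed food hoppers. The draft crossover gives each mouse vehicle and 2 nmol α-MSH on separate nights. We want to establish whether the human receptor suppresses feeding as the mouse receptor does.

Replace the 2 nmol session with two α-MSH sessions, one near the lowest dose that reliably works in littermates and one fivefold higher. Nanomole doses can drive even a less sensitive receptor to the full response, and neither precise hoppers nor repeated measurements can recover that hidden difference.

We will start with vehicle, 40 pmol and 200 pmol in 2 µL, in balanced order, allowing intake to recover between sessions. These amounts rest on limited evidence, so a wild-type pilot with threefold steps will check them. Injections will precede darkness by two hours.

The outcome will be five-hour intake divided by each mouse's baseline. The primary test will be the genotype-by-dose interaction in a mixed model that includes session and a random effect for mouse.

A deficit confined to the low dose will indicate reduced sensitivity. Failure at both doses will prompt melanotan II testing and trafficking checks. We will raise the low dose if littermates do not respond, and lower it if both genotypes respond maximally throughout.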